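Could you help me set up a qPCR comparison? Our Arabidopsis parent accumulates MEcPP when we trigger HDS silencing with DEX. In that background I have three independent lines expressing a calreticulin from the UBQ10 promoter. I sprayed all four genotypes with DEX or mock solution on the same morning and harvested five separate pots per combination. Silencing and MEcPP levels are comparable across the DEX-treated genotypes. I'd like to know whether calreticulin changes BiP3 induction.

Your data come from plants that make extra calreticulin continuously and meet just one inducer, DEX, which the parent also receives. Extra care is needed when a transgene is switched on with estradiol, because that steroid can itself reduce MEcPP-triggered BiP3 induction, and the parent must then receive both compounds. Your UBQ10 promoter is constitutive and no plant was given estradiol, so the ordinary comparison with the parent is right.

1. Calculate Ct(reference) − Ct(BiP3) for each pot, after averaging technical wells.
2. Subtract the mock mean from the DEX mean within each genotype to obtain log2 induction.
3. Fit a two-way ANOVA with genotype, DEX and their interaction.
4. Contrast each line's induction with the parent's, giving confidence intervals adjusted for the three comparisons.

Confirm overexpression in each line, and show the mock values so that readers can see any shift in resting expression. Agreement among the independent lines supports a calreticulin effect, whereas a change in only one may reflect its insertion site. You need no additional treatment groups.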